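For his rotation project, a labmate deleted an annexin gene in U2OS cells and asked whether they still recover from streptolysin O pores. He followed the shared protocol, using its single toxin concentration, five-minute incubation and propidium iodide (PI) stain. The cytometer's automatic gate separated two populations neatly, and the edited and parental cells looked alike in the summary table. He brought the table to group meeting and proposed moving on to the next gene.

It is too early to drop this gene. The automatic gate divides dim cells from bright ones, but dim cells are not necessarily sealed. A partial defect can move the whole lower peak to the right, or produce intermediate staining, while his table stays the same.

He should first redraw the gate just above the live cells that received no toxin, using their 99th percentile and checking each genotype. That boundary should then stay put for all doses.

Next he should make the test harder, because slow cells can look normal five minutes after a mild challenge. He can start with 50–300 ng/ml, allow one to two minutes at 37 °C with calcium, and add PI once the tubes are back on ice. He should compare the fractions above the new gate where parental cells are only beginning to struggle. Matching tubes without calcium will show whether the lines were wounded to a similar degree.

Experience with this approach is uneven across labs, so he should inspect the overlaid histograms and confirm any difference by microscopy of attached cells.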